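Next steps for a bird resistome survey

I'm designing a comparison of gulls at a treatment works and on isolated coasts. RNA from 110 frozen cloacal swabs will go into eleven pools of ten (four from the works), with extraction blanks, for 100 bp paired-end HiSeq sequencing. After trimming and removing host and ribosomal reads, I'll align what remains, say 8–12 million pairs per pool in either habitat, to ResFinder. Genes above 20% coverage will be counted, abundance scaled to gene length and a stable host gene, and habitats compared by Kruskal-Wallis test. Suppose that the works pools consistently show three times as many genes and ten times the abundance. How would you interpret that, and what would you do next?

The number of genes passing a coverage threshold depends on sequencing depth, because deeper libraries push more rare transcripts over the line. Here, though, both habitats have 8–12 million usable pairs per pool. Even the most lopsided arrangement would give the works only 1.5 times the depth, which could add some borderline genes but is not a credible source of a consistent threefold difference. Nor would it produce tenfold abundance, since resistance reads and host reference reads rise together with depth. Every pool also contains ten birds, so the counts are comparable.

I would take the result at face value. Provided the blanks are clean, gulls at the works carry gut bacteria expressing a wider range of acquired resistance genes, with much more resistance transcript overall. If all four works pools rank above all seven coastal pools, Kruskal-Wallis gives a p-value of about 0.008. This fits acquisition of resistant bacteria from wastewater, although the comparison establishes an association with the site and does not trace the source. The pool is the unit of replication, so it also does not give the proportion of birds carrying each gene.

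Next, I would identify which genes and drug classes make up the excess, giving priority to clinically important ones such as extended-spectrum beta-lactamases, carbapenemases and plasmid-mediated quinolone resistance. Run RT-qPCR for the leading genes on retained individual extracts to estimate prevalence, and sequence the full genes where the exact variant matters.

Then sample the influent, effluent and tanks where the gulls feed, along with coastal water. Selective culture from those samples and fresh swabs, followed by susceptibility testing and genome sequencing, would show whether birds and wastewater share resistant strains or plasmids. Finally, repeat the comparison at several other works with paired coastal sites to learn how general the pattern is.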